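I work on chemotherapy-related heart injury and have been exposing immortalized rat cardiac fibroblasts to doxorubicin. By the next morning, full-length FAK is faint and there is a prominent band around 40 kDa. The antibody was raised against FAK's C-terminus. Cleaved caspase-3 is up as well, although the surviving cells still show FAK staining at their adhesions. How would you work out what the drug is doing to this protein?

The standard move is to assume caspase cleavage and mutate candidate sites, but your band may never have been part of FAK. Genotoxic stress can drive an internal promoter to produce FAK-related non-kinase (FRNK) while FAK is lost separately. Your antibody would see both, whichever mutant you expressed. Many lines do not induce FRNK, and cleavage remains possible, so work through this plan.

1. Locate the internal promoter in the rat locus, check that your epitope lies within FRNK, and choose a harvest time from your own time course.
2. Include QVD-OPh and confirm that PARP cleavage stops. A caspase product should disappear, whereas FRNK should remain.
3. Put most of your effort into removing FAK by disrupting an upstream exon. Confirm that the protein is absent and FRNK's transcription unit is untouched, then add doxorubicin. If the band appears with no FAK available to cut, it is made independently.
4. Apply actinomycin D (0.2 µg/mL) or cycloheximide (5 µg/mL) alongside doxorubicin. Suppression fits synthesis but cannot prove it, since both can change apoptosis.
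5. Amplify three regions by RT-PCR. Expect FRNK's noncoding first exon to be induced, a FAK-only region to hold steady and a shared region to increase. Shared primers alone cannot tell you which transcript rose.
6. Delete the FRNK-specific noncoding region. Losing the band while retaining FAK expression confirms its identity. Nrf2 is a candidate driver, though blocking it may only reduce induction.
7. Investigate FAK loss with E64d and LAMP2 costaining. Protection and colocalization point toward lysosomal degradation, with the caveat that E64d also blocks calpains.
8. Restain for the C-terminus together with phosphotyrosine 397 and paxillin. Your remaining adhesion signal could be FRNK.

Until then, call it a 40 kDa C-terminal immunoreactive band consistent with induced FRNK, and report the FAK and caspase changes without linking them causally.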